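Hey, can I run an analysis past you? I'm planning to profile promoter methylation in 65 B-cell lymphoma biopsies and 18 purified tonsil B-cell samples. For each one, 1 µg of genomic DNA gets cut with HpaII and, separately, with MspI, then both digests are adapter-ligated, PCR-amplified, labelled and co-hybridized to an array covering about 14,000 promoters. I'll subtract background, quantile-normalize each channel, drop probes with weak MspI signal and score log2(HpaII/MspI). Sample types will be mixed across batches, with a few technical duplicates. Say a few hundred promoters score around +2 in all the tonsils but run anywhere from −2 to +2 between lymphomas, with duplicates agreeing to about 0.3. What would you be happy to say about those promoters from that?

Let's draw what makes the signal. HpaII cuts CCGG only when the internal CpG is unmethylated, while MspI cuts regardless of that methylation. A fragment amplifies when both ends are cut, so +2 means relatively unmethylated sites and −2 means methylated ones. Our four-unit range is about sixteenfold, against duplicate differences of about 1.2-fold, and mixing the batches makes a processing artefact unlikely.

Now suppose methylation never changed. Could the gains and losses common in lymphoma produce this spread? Both digests come from the same DNA, so an extra or missing copy changes both channels together and cancels in the ratio. Homozygous deletions or lost restriction sites could leave us dividing noise by noise, but the weak-MspI filter removes most of those. Any residual dosage effect should be far short of sixteenfold.

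We should also ask whose DNA we are reading, since the tonsil cells are purified and the biopsies include T cells and stroma. If those cells methylate a promoter that B cells leave open, they will lower the score. Assuming a roughly linear response, though, half the DNA being methylated costs only about one unit. Reaching −2 with unmethylated tumour cells would need over 90% contaminating DNA, which is implausible for typical involved biopsies. Admixture can explain modest shifts, but hardly the full range.

So we can happily say that these promoters are consistently hypomethylated at the assayed sites in tonsil B cells and differentially methylated among lymphomas, with some staying normal-like and others strongly hypermethylated. We would not translate scores into exact percentages, assign intermediate values to tumour subclones, or claim silencing without expression data. Bisulfite measurements at a handful of promoters across the range would calibrate the scale.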